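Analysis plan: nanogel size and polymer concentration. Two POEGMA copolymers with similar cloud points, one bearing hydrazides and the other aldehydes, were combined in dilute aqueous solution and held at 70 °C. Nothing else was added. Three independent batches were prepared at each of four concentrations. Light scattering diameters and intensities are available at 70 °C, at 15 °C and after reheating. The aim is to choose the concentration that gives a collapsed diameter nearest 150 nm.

Both reactive groups in this system are attached to the chains that aggregate. Heating in water becomes a concern when crosslinking relies on small dissolved molecules, such as a dithiol and an amine, which may remain outside the collapsed polymer. That situation calls for dripping polymer and reagents together from tetrahydrofuran into hot water. Here, aggregation itself brings hydrazides and aldehydes into contact, and there is no separate crosslinker to leave behind. The aqueous preparation is appropriate, and the batches will be analysed as made.

1. Average repeat readings within each batch, treating the batch as the independent unit.
2. Confirm, as routine quality control, that scattering stays well above background at 15 °C and that reheating restores the collapsed size. Report any failures.
3. Calculate each swelling ratio as cold diameter divided by hot diameter.
4. Plot hot diameter against concentration, showing individual batches, means and standard deviations.
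5. Select the concentration whose mean lies closest to 150 nm, using lower polydispersity and better batch agreement to settle close cases.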